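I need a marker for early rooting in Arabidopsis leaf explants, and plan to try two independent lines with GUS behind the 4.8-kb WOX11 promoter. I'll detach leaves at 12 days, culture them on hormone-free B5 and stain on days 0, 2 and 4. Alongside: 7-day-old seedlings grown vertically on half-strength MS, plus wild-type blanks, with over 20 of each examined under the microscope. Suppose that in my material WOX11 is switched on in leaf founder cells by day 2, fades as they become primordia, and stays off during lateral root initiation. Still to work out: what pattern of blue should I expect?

Blue staining marks where GUS enzyme has accumulated, so it should follow WOX11 promoter activity with some lag. In a detached leaf on hormone-free B5, endogenous auxin collects near the cut, where procambial and nearby parenchyma cells become root founders. Activation by day 2 should therefore give a local signal around the vasculature at the leaf base.

The main risk is that GUS is stable and can outlast transcription, leaving young primordia blue after WOX11 has faded. To spoil the marker, this carryover would have to keep primordia as strongly stained as founder cells. Once synthesis falls, however, growth and division dilute the enzyme, so some residual colour is more likely than undiminished staining. Carryover blurs the time of switching off, but it does not hide the onset or create signal in lateral roots that never expressed the reporter. An insertion site could also impose an unrelated pattern, although that is unlikely to recur in two independent lines.

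Both lines should therefore show essentially no blue at the rooting site on day 0, followed by a distinct patch in and beside the vasculature near the cut on day 2. By day 4, developing primordia should be paler, possibly with blue remaining at their flanks or in newly specified founder cells, since sites do not develop in step. Lateral root initiation sites in the seedlings should be unstained, as should the wild-type blanks. Day 2 is the best collection for marking early adventitious rooting.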